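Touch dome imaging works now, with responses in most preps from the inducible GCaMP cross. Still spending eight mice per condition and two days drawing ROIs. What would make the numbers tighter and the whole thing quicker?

I'd automate the ROIs and compare conditions within each prep, since mouse differences often dominate the scatter.

1. Register movies in Suite2p, segment the mean image with Cellpose, and correct by hand. For afferent endings, use one ROI per dome. Validate against a dataset you've already drawn.
2. Image the same domes before and after treatment where possible, with vehicle on skin from the other side.
3. Fix tamoxifen timing, age and hair cycle stage, and zero each indentation at contact.
4. Average three to five repeats on five or so domes per mouse, keeping the mouse as your n.

Before cutting animals, estimate variance within and between mice from your existing data. Pairing may get you to five or six, but genotype comparisons may still need eight.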